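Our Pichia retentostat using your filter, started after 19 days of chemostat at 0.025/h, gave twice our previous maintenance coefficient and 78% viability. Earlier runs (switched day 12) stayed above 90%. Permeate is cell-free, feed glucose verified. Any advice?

My best bet is the longer chemostat, although one run can't prove it. In Pichia, extra time at this low dilution rate can leave cells less able to adapt to near-zero growth, raising maintenance and lowering viability even though the chemostat looked steady. The mechanism is unknown, and it needn't involve mutants. I'd go back to switching at day 12 (about seven volume changes rather than eleven), once biomass and off-gas are steady. Plan backward from that date, and if the filter won't be ready, inoculate later instead of holding the chemostat.

Meanwhile, check these in order:

1. Biomass may be hidden on the walls or filter, where it consumes glucose without being counted. Recover and weigh it at shutdown, and improve foam control if it's substantial.
2. The fit may be counting death as maintenance. Refit using viable biomass, a death rate and sample withdrawals. Simply counting dead cells as alive would lower the estimate, so that can't explain the doubling.
3. Another stress may be raising both maintenance and death. Check pH offline, antifoam use, actual feed flow and the trace element and vitamin batches.
4. The population may have shifted, though six extra generations leave little time for that. Plate reactor samples beside your stock, look for altered colonies, clumps or contaminants, and compare survival over a week without glucose. Poorer survival in regrown isolates points to a heritable change, so restart from the master stock. Normal isolates don't rule out the longer chemostat.

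Report this run separately with its chemostat duration, and freeze samples at every future switch. If a day 12 repeat also fails, concentrate on the medium and hardware.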